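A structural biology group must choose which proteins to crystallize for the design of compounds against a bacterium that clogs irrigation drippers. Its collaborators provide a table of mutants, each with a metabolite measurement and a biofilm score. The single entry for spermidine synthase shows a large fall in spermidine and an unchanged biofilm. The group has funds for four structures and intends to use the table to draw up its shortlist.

A metabolite measurement sums the output of every enzyme making it, so it cannot identify which copy controls a trait. In Acinetobacter baumannii, for instance, polyphosphate depends mainly on PPK1B, but biofilm depends on PPK1A. Before shortlisting, find all synthase paralogs by protein similarity, and note alternative pathways. Score biofilm in a mutant of each, even where spermidine is normal, and combine mutations if none matters alone. Crystallize the copy whose loss reduces biofilm, once complementation confirms it. Published experience is mixed, so verify this in the strain concerned.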